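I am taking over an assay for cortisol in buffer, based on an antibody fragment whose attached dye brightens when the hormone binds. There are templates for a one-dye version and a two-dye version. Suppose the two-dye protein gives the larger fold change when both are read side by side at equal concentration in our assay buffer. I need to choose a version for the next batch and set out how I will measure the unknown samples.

An extra dye is worth a moment's thought, because it can reduce a response. That happens in rapamycin sensors built by linking FRB and FKBP12, where a second dye in the linker lowers the fold change. For those I would use a single N-terminal ATTO520 with FRB first.

Mine is an antibody fragment, a kind of sensor that double labelling can help. More decisively, the two-dye version has the larger fold change in a direct comparison of this very sensor. That is the quantity I care about, so I have no reason to remove a label. The routine procedure will do.

1. I will prepare the two-dye protein with the same label positions, dyes and linker as the version compared, because the advantage belongs to that construct.
2. I will purify it away from free dye. Fluorescence that ignores cortisol adds to both readings and pulls their ratio towards one.
3. I will dilute it to the usual working concentration in our assay buffer and give every well the same amount, so that differences in protein are not mistaken for binding.
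4. I will set up replicate wells containing solvent alone, a series of cortisol standards reaching saturation, and the unknowns. Solvent content will match throughout, and wells without sensor will serve as blanks.
5. Once the signal has settled, I will read everything at one temperature with the same instrument settings and subtract the blanks.
6. I will divide each reading by the solvent-only reading to obtain its fold change, then fit the standards to a binding curve.
7. I will read the unknowns from that curve, diluting and repeating any that fall on the upper plateau and correcting for the dilution.

The next batch will carry both dyes.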